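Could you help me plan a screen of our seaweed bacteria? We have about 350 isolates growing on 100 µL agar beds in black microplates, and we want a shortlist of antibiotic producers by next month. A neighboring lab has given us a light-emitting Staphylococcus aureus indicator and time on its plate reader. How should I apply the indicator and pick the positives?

The tempting choice is an agar overlay scored by percent inhibition. However, a compound that diffuses badly can spare cells around the edge, and even 1% of the original light can far exceed background. Pipette your indicator on in nutrient broth. Measure after one day, and after two for slower producers. Accept only signals at or below blank mean + 4 × blank SD, using wells without indicator as blanks, since nonproducers can reduce light simply by competing. Experience covers few indicators, so verify the cutoff with known strains and confirm your shortlist independently.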